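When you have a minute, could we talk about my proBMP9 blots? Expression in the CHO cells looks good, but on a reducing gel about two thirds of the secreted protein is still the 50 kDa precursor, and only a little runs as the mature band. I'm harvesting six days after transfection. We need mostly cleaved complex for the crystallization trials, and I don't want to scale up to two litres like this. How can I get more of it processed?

I'd cotransfect furin. Your expression is probably outrunning the CHO cells' own convertases, which is common with overexpressed BMPs. Settle the conditions in small cultures before committing to two litres.

1. Try full-length human furin plasmid at 0, 5, 10 and 25% of total DNA, holding BMP9 plasmid constant and balancing with empty vector. Include one condition with half the BMP9 plasmid, since lower expression can improve processing. Choose the least furin that gives around 90% cleavage, because excess can reduce yield.
2. Sample on days three, four and six, and record viability. Harvest time alone is unlikely to fix this, but it helps you balance yield against degradation. Compare samples by Coomassie after a small capture, since antibodies can recognize precursor and mature protein unequally. The mature chain is only about 12 kDa and can pass through membranes, so use 0.2 µm PVDF and a shorter transfer for blots.
3. If cleavage remains incomplete, or you want to rescue existing material, digest the purified protein with soluble furin. Start in HEPES at pH 7.5 with 150 mM NaCl and 1 to 2 mM calcium chloride, without EDTA or protease inhibitors. Titrate the enzyme at 25 to 30°C, sampling at two hours, six hours and overnight, and watch for unwanted prodomain clipping.
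4. If added furin barely cuts it, verify the cleavage site in your construct and check for aggregates by nonreducing gel and size exclusion. Misfolded precursor calls for less DNA or a shift to about 32°C the day after transfection. If it is well folded, try PC5/6 coexpression or, as a last resort, an engineered site for a specific protease.

For crystallization, get cleavage as complete as possible before the final purification. The prodomains remain associated, so size exclusion won't resolve cleaved complex from precursor or half-cleaved dimers, although a shallow ion exchange gradient may help. Keep the buffers near neutral to preserve the complex, and confirm that your final peak contains both prodomain and mature dimer.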